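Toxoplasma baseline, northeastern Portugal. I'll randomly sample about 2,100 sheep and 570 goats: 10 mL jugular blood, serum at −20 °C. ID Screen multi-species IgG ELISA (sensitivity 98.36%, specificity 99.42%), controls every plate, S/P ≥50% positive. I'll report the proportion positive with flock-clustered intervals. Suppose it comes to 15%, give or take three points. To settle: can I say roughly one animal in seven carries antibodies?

The ELISA detects IgG bound to Toxoplasma antigen, so the proportion positive comprises most animals with antibodies plus a few without. Could those errors shift the estimate much? At about 15% prevalence, every 1,000 animals give roughly five false positives and two or three false negatives, which partly cancel. The corrected prevalence is (0.15 − 0.0058)/(0.9836 + 0.9942 − 1), or about 14.7%. That shift is negligible beside a three-point sampling margin. Even with field specificity of only 98%, it would be about 13.5%.

So yes, roughly one animal in seven carries antibodies. I'll report 15%, with a flock-clustered interval of 12–18%, for sheep and goats combined.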